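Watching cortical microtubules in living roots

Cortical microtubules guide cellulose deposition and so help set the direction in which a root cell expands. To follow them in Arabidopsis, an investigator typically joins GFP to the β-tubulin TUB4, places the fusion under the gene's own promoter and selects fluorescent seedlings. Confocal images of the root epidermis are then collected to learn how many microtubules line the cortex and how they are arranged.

A quick reading of these images would suggest that root cells have few microtubules. In fact, wild-type GFP-TUB4 stays cytosolic in roots, although it labels shoot arrays. Further transformants are unlikely to differ, and 35S-driven expression reduces seedling growth and survival.

The remedy is to replace Thr166 with alanine (T166A), which strongly promotes incorporation. Escape from phosphorylation is the likely reason, though this is unproven in plants.

Fuse GFP to the N-terminus of the full-length TUB4 cDNA, behind about 1.5 kb of native promoter. Introduce T166A, counting from tubulin's initiator methionine. Inspect the roots of about ten independent lines for distinct filaments over a faint background. Score labelling as the number of filaments crossing a line divided by its length, and confirm that intensity peaks match an independent label, such as anti-tubulin staining.

Reports of normal growth are qualitative, so compare root elongation, skewing and cell-file twisting with untransformed plants. Use a second marker when studying dynamics, the kinase NEK6 or tubulin phosphorylation.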